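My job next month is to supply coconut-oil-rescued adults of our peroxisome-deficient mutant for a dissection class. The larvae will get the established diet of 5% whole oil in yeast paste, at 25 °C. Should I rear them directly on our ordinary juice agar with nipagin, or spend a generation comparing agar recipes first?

I pause over any plan that puts sick animals on an additive affecting their weak point, since it can undo a treatment that would otherwise help. Nipagin can erase the benefit of synthetic triacylglycerols in this mutant, perhaps because the two together overtax its mitochondria. If I were judging a purified fat, I'd need both genotypes on agar with and without it.

But I'm feeding whole coconut oil, and at 5% it rescues these flies with nipagin present. No synthetic substitute is involved, so the comparison would cost a generation to address a problem I don't have. I'll use the ordinary plates, expect roughly half the larvae to reach adulthood but under a third to live more than a day as adults, and collect accordingly.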